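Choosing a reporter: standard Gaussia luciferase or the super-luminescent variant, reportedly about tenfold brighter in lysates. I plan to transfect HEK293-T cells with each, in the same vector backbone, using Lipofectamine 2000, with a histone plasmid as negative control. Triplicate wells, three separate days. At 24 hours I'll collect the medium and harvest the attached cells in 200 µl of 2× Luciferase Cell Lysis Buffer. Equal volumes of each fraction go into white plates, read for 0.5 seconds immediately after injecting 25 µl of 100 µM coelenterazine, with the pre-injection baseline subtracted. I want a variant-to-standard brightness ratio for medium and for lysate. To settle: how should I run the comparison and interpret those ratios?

Add a buffer-matched comparison, and choose on the medium ratio if the eventual assay will use medium. The lysate ratio alone cannot establish that the variant is intrinsically brighter.

Lysis buffers contain detergents, which can strongly alter Gaussia's output and flash kinetics, and a few substitutions can change that sensitivity. Unequal inhibition would not cancel in the ratio. If the standard enzyme kept 5% of its activity and the variant 50%, equally bright enzymes would appear tenfold apart. The reported advantage comes from lysates, so it could disappear in medium, and neither replication nor the histone control would reveal why.

Split each conditioned medium, and mix one part with lysis buffer and the other with PBS, matching final volumes and using the buffer strength present in the lysate readings. Confirm linearity and calculate ratios for each day. A ratio that rises with buffer indicates differential tolerance. An advantage that persists without buffer is useful for secreted assays, although calling it brightness per molecule requires measuring luciferase protein too.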